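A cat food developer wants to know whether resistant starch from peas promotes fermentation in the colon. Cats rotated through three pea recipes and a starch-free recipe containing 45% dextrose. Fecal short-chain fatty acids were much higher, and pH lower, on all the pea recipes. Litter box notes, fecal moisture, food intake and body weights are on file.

Start from what a fecal concentration is: acid produced minus acid absorbed, divided by stool mass. Starch can raise production, but unabsorbed sugar can draw in water, increasing stool mass and disturbing fermentation. In dogs, about 45% dextrose can cause diarrhea, probably osmotically, with low acids, high pH and altered microbiota. Any tolerated food then looks prebiotic by comparison.

It follows that you must first tabulate stool quality, dry matter, intake and weight change by recipe. Next calculate:

Acids per gram dry = acids per gram wet ÷ dry matter fraction.

This removes dilution but leaves any disturbance of fermentation. If the dextrose recipe caused diarrhea, report that as the likely source of the gap and compare the tolerated pea recipes separately, using their assayed resistant starch. At low levels, even a fourfold range may barely move total acids or microbiota, although larger amounts might.

Findings vary between laboratories, and cats may respond differently, so let your litter box notes decide. Normal control stools would ease the concern.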